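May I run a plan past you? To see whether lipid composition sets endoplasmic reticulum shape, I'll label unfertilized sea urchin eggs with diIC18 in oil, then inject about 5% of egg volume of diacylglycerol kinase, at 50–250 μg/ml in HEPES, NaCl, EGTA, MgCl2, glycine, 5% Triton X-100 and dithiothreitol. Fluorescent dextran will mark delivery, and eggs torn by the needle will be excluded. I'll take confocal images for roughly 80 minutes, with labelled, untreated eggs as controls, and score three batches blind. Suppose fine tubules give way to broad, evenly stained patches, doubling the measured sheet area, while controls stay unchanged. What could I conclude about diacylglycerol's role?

Let me put rough numbers on what enters the egg. Injecting 5% of its volume dilutes your 5% Triton X-100 to about 0.25%, or 4 mM. That is over ten times its critical micelle concentration, and within the range used to permeabilize cells. The kinase ends up at only 2.5–12.5 μg/ml, so you deliver 200 to 1,000 times more detergent than enzyme by mass.

Could the egg's lipids soak it up? An egg 100 μm across holds about 0.5 nl and would receive roughly 2 pmol of Triton, against perhaps several to ten picomoles of phospholipid. Yolk and membranes may absorb enough to prevent outright lysis, but that still leaves around one detergent molecule for every few lipids, and more near the pipette. Diacylglycerol is probably only a few percent of membrane lipid at most. Triton also enters membranes within seconds, so its effect would be both larger and earlier than the enzyme's.

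Broad, even patches could therefore be fused or partly dissolved reticulum, or diIC18 redistributed into micelles and other membranes. Untreated controls experience none of this. Dextran confirms delivery of detergent as much as enzyme, and excluding torn eggs won't remove chemical damage.

You could conclude only that the injected mixture changes the staining, with Triton the likeliest cause, and nothing yet about diacylglycerol. Inject the complete buffer alone first, which I expect will produce similar patches or lysis. Then remove the detergent or use a soluble kinase, confirm activity, and compare against matched buffer and inactive enzyme. Sheets that require active kinase and are prevented by 1,3-diacylglycerol would support your idea.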